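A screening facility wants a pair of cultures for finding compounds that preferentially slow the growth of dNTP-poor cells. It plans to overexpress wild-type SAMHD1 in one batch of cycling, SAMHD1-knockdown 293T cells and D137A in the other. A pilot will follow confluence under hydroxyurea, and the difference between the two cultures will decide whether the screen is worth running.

Question 1. Would similar hydroxyurea responses show that dNTP supply makes no difference?

No. Purified D137A is reportedly impaired, but when overexpressed in these cells it brings dNTPs part of the way from empty-vector to wild-type levels. The facility could be comparing two depleted cultures and abandon a useful screen for lack of contrast.

Question 2. Given that D137A results are inconsistent from one lab to another, how can the facility find out what applies to its cells?

It should transfect vector, wild type, D137A and D207N three times independently, then assay dATP and blot SAMHD1 from the same untreated samples at 48 hours. The comparison counts only if wild type lowers dATP and D207N resembles vector. Reduced dATP marks D137A as depleting. Vector-like dATP, at expression similar to wild type, means partial depletion need not be expected there.

Question 3. Which pair should enter the pilot?

The catalytic mutant D207N supplies SAMHD1 protein without lowering dNTPs, so it is the better partner whichever way D137A turns out. The facility should run wild type against D207N.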